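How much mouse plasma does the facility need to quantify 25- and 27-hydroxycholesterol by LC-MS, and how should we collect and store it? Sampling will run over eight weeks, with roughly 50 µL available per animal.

Plan on 50 µL of plasma for both analytes in one run. That is often enough for a sensitive method, usually with derivatisation, but some facilities need 100 to 200 µL, so confirm before the first bleed. Ask for their quantification limits at your volume and whether they measure free or total oxysterols. I'd choose total, since hydrolysing the esters gives more signal. 25-HC will probably be limiting, as it is usually scarcer and also forms when cholesterol oxidises during handling.

1. Bleed from the same site at the same time of day, with consistent fasting. Saphenous sampling into EDTA capillary tubes works well. Avoid squeezing, since haemolysis promotes oxidation.
2. Keep the blood on ice and spin within 30 minutes at 2,000 g for 10 minutes at 4 °C.
3. Transfer a measured volume of plasma into a small screw-cap polypropylene tube, noting any haemolysis. Add BHT to about 50 µg/mL, for example 0.5 µL of a 5 mg/mL ethanol stock per 50 µL.
4. Snap-freeze as one aliquot, under argon or nitrogen if available, and store in the dark at -80 °C. Eight weeks is fine, provided samples don't thaw.
5. Send everything together on dry ice for analysis in randomised order, ideally in one batch. The facility should add deuterated standards before extraction and separate 24S-, 25- and 27-HC chromatographically, because they share a mass.

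If your 50 µL is whole blood, expect only 20 to 25 µL of plasma. Should that prove too little, pool equal volumes within each group and time point, counting each pool as one replicate. If you need individual values, use a larger terminal bleed or find a facility with a microsample method.

Before starting, send some spare mouse plasma at your real volume to check that 25-HC is quantifiable. Freeze extra aliquots of that pool to serve as quality controls in the final run.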